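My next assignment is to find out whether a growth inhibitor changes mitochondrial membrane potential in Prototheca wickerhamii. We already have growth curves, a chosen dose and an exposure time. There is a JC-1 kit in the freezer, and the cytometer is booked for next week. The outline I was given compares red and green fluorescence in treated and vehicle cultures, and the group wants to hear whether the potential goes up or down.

What this outline most needs is a known depolarizer. CCCP ought to lower red/green, yet in this alga it can produce the rise usually labeled hyperpolarization. That observation has a narrow basis and may not hold for our protocol, but two groups alone would leave me unable to tell.

I will stain a CCCP titration alongside the other tubes and leave some treated cells unstained. After subtracting background, I will inspect both channels and divide every red/green ratio by its paired vehicle ratio.

I must read CCCP before looking at the inhibitor. A clear drop below 1 lets me use the normal scale provisionally. A flat or raised value means that any inhibitor shift suggests only a possible mitochondrial disturbance, with no direction. Even matching CCCP would not prove depolarization.

Separate aliquots at the same dose and time will get propidium iodide, because leaky cells may stain differently, and DCFH-DA, because oxidation would make mitochondrial involvement more plausible. Neither answers "up or down." For that I need confirmation from a second potential-sensitive dye that responds properly to an uncoupler.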